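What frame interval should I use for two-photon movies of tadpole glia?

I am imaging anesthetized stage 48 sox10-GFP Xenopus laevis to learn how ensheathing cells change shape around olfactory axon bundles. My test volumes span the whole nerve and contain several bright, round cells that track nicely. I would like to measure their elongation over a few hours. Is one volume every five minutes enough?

A quick analysis would report that ensheathing cells are round and hug the nerve surface, while missing the cells that actually wrap the bundles. This reporter labels a small, mostly superficial population that nobody has identified. Anti-GFP on fixed tissue gives the same picture, so more laser power or faster sampling is unlikely to help.

Establish your target before choosing an interval. Fill the axons of some siblings by nasal dextran electroporation, wait about three days, and fix for an hour. Stain 300 µm horizontal slices for vimentin at 1:250 over two nights at 4°C, adding a nuclear dye. Cross-sections along the nerve should show processes ringing axon bundles. They come from fusiform putative ensheathing cells, close to 300 per nerve. Check whether your GFP overlaps them, since reports from different labs are mixed.

For the movies, electroporate single cells with dextran, which gives complete outlines where vimentin shows only cytoskeleton. Follow the deeper bipolar cells and set your interval by how fast they change. Keep superficial sheet-like cells separate, as their identity is unconfirmed.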